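A skull window lets researchers revisit labelled brain sites in young pigs. As the skull remodels, outer sites can end up beneath bone, and the label seems to have failed.

Mapping ancient plaque DNA to a reference traces a gum bacterium's history. Older samples more often contain an unrecognised sister species lacking certain virulence genes, so those genes look newly acquired. Both methods mistake a change in what is observed for a change in the thing itself.

**Exercise.**

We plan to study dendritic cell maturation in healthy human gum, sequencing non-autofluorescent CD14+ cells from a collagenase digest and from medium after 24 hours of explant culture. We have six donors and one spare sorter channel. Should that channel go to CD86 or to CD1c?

**Solution.** The medium is our window, showing only cells that leave. The digest, like the plaque, may hold two kinds under one name. Genes of any resident kind would then seem to switch off with maturation.

Choose CD1c. In healthy dermis, CD14+CD1c+ dendritic cells can emigrate while CD14+CD1c− macrophages stay, so comparing like with like requires sorting CD14+CD1c+ cells from both preparations. Labs disagree even about skin, and in gum this is only a suspicion. Check by digesting the spent explants: CD1c− cells should remain there and be scarce in the medium. If so, sort double positives from both, setting each boundary with a fluorescence-minus-one control.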